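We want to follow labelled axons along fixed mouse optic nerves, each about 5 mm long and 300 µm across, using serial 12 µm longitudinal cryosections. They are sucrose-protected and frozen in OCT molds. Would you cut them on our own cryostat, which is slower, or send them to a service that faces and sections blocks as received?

The service will orient the block, whereas your result depends on a narrow strand within it. Any slope or sag frozen into a strand makes the cuts cross it obliquely, however true the outer face.

Here 2° would reduce twenty-five full-length sections to about ten, and axons leaving the plane could seem to end. That is only a suspicion for your blocks, so cut a spare and see whether its ends appear far apart in the series.

I'd keep the work at home, where you can re-embed as is done for thin worms. Cut an OCT bed flat on the chuck, lock the head and mark the rotation. Lay the cold nerve, cleared of old OCT, along the bed, freeze it under chilled OCT and reseat at the mark. Check on another spare that the label survives and both ends emerge nearly together.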